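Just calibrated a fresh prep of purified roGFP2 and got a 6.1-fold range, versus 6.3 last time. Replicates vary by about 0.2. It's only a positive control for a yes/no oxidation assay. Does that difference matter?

No, that difference doesn't matter. A gap of 0.2 is the same size as your replicate scatter and only about 3% of the range. Roughly sixfold is also a healthy response for purified roGFP2, with the exact figure depending on your excitation wavelengths, bandwidths and background subtraction.

For a yes/no assay, the positive control only has to show that oxidation gives a clear shift well above the noise. Either prep does that comfortably, so use the new one without recalibrating.

Record 6.1 as this batch's reference value along with the instrument settings, and freeze single-use aliquots at −80 °C. The sensor oxidises in air, so if a stored aliquot ever seems unresponsive, it is probably already oxidised. Treating it with 10 mM DTT for about 30 minutes and desalting just before use should restore the response.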